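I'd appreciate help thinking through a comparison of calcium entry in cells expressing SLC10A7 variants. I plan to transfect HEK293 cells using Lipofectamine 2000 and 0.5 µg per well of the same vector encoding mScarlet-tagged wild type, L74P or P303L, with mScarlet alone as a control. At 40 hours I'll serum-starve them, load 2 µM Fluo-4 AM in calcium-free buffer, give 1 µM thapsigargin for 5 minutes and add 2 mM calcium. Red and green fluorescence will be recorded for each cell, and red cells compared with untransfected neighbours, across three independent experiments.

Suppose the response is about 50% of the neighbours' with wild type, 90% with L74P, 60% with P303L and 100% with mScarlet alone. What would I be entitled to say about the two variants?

Relative to untransfected neighbours, wild type suppresses the calcium response by 50 percentage points, P303L by 40 and L74P by 10. The mScarlet control at 100% argues against transfection or the red fluorophore producing that suppression.

One concern is that L74P might simply be less abundant. If suppression scaled with amount, it would need to be present at roughly a fifth of the wild-type level. The same vector and DNA dose make such a gap in delivery unlikely. A proline substitution could destabilize the protein, but each construct is tagged and red fluorescence is recorded in every cell, so a shortfall that large should be conspicuous. Comparing cells of similar red intensity addresses it with the data already planned.

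A second limit concerns mechanism. Calcium add-back after thapsigargin mainly reports store-operated entry, although clearance also shapes the signal. This does not alter the ranking, and the initial rate of rise gives the closest measure of entry.

Provided the pattern holds at comparable red intensity, L74P can be described as having lost most of the ability of SLC10A7 to restrain the store-operated calcium response, retaining roughly 20% of the wild-type effect. Whether that reflects folding, localization or activity remains open. P303L retains most of the effect, roughly 80%, and 60% versus 50% supports a mild impairment only if the gap is resolved across the independent experiments. Its near-normal behaviour when overexpressed in HEK293 cells does not establish that it is harmless at native levels.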